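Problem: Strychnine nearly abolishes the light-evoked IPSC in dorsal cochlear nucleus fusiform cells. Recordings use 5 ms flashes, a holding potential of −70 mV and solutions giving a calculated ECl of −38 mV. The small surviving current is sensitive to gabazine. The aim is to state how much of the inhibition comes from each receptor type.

Possible cause: You may be holding near the GABA reversal. The two components can reverse 10–15 mV apart and up to about 30 mV below the calculated value, leaving a sizeable conductance almost invisible.

Remedy: Build both current-voltage curves in every cell.

1. Using caesium and QX-314 internally, evoke responses during randomized steps from −105 to +15 mV, in 10 mV increments.
2. Repeat under strychnine, then verify complete block by adding gabazine.
3. Subtract a cubic baseline fitted around the response, and average 4–20 ms after light onset.
4. Correct voltages for junction potential and uncompensated series resistance.
5. Fit splines, obtaining glycine as control minus strychnine at matching voltages.
6. Use the slopes at −60 mV to report g_GABA/(g_GABA + g_gly), stating the flash length and window.

Cross-check against the current ratio at +10 to +40 mV, where the bias should be about a quarter or less. Label existing data only as current fractions at −70 mV. Findings on this separation are mixed, so compare your own zero crossings.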